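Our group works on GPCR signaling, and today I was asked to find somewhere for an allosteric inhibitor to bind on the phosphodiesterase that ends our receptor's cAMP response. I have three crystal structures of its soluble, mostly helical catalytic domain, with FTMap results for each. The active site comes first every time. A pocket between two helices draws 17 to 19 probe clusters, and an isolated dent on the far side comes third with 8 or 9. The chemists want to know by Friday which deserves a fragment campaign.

These numbers come from placing 16 kinds of small organic probe all over the protein, minimizing the poses, and retaining the best few clusters of each kind. Wherever clusters of different probes overlap, FTMap reports a hot spot and counts them. A main hot spot with at least 16 clusters is the usual sign of a druggable site.

Is there any reason to distrust that figure here? It fails for allosteric pockets inside a GPCR's helical bundle or on its intracellular face, where potent ligands can bind at about half that count, probably in part because orthosteric and lipid sites draw probes away. If I had been handed the receptor, I would shortlist by top-three rank in each structure, pool neighboring hot spots, and add FTSite's predictions.

But what I have is a soluble enzyme domain. Being helical and sitting downstream of a receptor changes nothing. This is the kind of protein the threshold was developed for, so I will use it as usual.

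1. I will confirm that the inputs contained the intended domain, with ligands and waters removed and no missing side chains leaving false cavities.
2. I will superpose the three structures and mark the active site, so that I do not mistake an extension of it for a separate pocket.
3. I will compare each remaining pocket's main hot spot with 16. The interhelical pocket passes in all three structures. The dent falls well short, and coming third does not rescue it.
4. I will inspect the passing pocket for nearby secondary hot spots and enough room to grow a fragment.

Provided those checks are clean, I will recommend the interhelical pocket. Mapping cannot tell me whether occupying it will inhibit the enzyme, so the campaign needs an activity assay as well as binding measurements.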